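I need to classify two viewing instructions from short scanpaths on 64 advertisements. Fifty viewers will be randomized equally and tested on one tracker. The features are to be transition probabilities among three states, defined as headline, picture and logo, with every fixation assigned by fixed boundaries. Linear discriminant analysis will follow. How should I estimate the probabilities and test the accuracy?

Equipment differences can't masquerade as an instruction effect, since everyone uses one tracker.

I'm more interested in estimating features once and then testing as though no other estimates were possible. A computed label for a molecule's aromaticity can similarly pass an internal diagnostic yet change with the method. With hidden Markov models of gaze, random starts lead to different inferred states, and significance can depend on the seed without permutations revealing it.

That needs states that must be searched for. Mine are given by the boundaries, so estimation is just counting, with no starting guess.

I'll count transitions and normalize each row, with a prespecified pseudocount to handle empty rows. Then I'll run leave-one-viewer-out classification and about 2,000 viewer-level label shuffles on that single set of features.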